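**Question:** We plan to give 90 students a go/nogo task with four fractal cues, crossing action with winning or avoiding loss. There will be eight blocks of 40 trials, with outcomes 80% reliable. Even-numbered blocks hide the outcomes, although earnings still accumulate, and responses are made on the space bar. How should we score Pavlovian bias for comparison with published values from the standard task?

**Best answer:** Half your measurements will be taken with information removed that the reference task provides. People can respond differently when they can't see what their actions achieve, and unless that shift is even across conditions, it enters any score built from their differences.

Here the missing information is the outcome screen. Without it, pressing tends to fall mainly for loss cues, which helps nogo-to-avoid and hurts go-to-avoid. Both changes raise the score, so a whole-session average would make your students look unusually biased.

Predict a larger bias without feedback, by roughly 40% on limited evidence, even if overall accuracy improves. Compute accuracy per participant, condition and block, and take (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Keep the block types separate, and compare only your feedback blocks with the published values. Before interpreting the gap between block types, report how each of the four conditions changed. Lower perceived control might strengthen Pavlovian responding, but simple caution could widen the score too if go-to-win stays near ceiling.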